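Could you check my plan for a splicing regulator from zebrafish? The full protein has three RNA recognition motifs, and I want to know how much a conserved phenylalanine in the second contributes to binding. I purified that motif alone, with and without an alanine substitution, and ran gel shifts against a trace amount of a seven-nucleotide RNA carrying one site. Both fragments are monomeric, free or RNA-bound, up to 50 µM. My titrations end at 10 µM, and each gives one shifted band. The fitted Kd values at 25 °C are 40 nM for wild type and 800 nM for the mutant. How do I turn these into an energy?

You can use the ordinary Kd ratio. That calculation becomes misleading when disabling a domain of a self-associating protein makes it assemble into larger complexes, so that the mutant's single band holds more protein than the wild-type band. Your fragments remain monomeric on RNA well beyond your highest concentration, and the probe has one site. Both constants therefore describe 1:1 binding, and further sizing is unnecessary.

1. Confirm that the probe concentration was well below 40 nM, so that total protein approximates free protein.
2. Fit each independent titration to fraction bound = A[P]/(Kd + [P]), where A is the plateau and [P] is the protein concentration.
3. Calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. With RT = 0.592 kcal/mol, your twentyfold ratio gives about 1.8 kcal/mol.
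4. Estimate the uncertainty from the spread of ln Kd among replicates.

Report this as the binding energy lost through the alanine substitution in the isolated motif. Its cost within the complete regulator could differ, because the other motifs may also contact RNA.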